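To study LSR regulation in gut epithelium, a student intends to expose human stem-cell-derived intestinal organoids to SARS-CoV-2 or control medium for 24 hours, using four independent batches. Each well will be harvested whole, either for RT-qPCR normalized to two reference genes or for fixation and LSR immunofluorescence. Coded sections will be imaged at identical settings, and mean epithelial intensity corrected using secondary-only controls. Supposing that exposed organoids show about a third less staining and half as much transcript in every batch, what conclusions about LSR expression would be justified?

Two different measurements fall together in four independent batches, and coding, identical imaging settings and background correction make a scoring artefact unlikely.

Because wells are harvested whole, it is worth asking whether dead cells that have lost their contents could explain the fall. For that to account for the staining, roughly a third of the measured epithelium would have to be dead and devoid of LSR, or more if some protein remained. That would be conspicuous destruction, which is unlikely after only 24 hours of SARS-CoV-2 exposure. Dying intestinal cells also tend to be extruded from the epithelial layer, where the intensity is measured. The transcript result is harder still to explain this way. Dead cells lose reference transcripts along with LSR mRNA, so they contribute little to either side of the ratio, which mainly reports on intact cells. A modest amount of death would not halve it.

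The smaller fall in protein is reasonable, since existing junctional protein takes time to turn over after its mRNA declines.

The student is justified in concluding that SARS-CoV-2 exposure lowers LSR expression in these organoids at 24 hours, by about half for mRNA and about a third for protein as judged by staining. These are averages across the epithelium, so they leave open whether infected cells, their neighbours or both respond, and whether the mRNA is made more slowly or degraded faster.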